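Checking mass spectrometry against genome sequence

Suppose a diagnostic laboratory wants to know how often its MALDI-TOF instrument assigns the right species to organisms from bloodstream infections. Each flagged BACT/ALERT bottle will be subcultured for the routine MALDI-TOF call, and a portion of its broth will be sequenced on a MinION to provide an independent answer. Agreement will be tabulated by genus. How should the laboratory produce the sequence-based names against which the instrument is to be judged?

A bottle can enter the agreement table only if it yields sequence, so the choice of extraction matters most. It is tempting to choose a kit that discards human DNA. However, about two thirds of the bases in positive broth are typically microbial already, and removing every human molecule would supply only some 60% more microbial data. Against this stands the loss of the reference altogether. MolYsis and QIAamp DNA Microbiome, both host-depleting kits, yield impure DNA and nothing usable on nanopore in at least one laboratory, where the non-depleting QIAamp BiOstic Bacteremia kit works well.

Proceed as follows.

1. Take 1–1.5 mL of broth within 28 hours of flagging and extract it with BiOstic, without pretreatment. This takes 1.5 hours.
2. Measure the absorbance ratios. If A260/230 is under 2.2 or A260/280 is under 1.8, clean the DNA with 1.8× AMPure XP beads.
3. Prepare rapid barcoded libraries and load about twelve on an R10.4.1 flow cell. Sequence in ordinary mode.
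4. Discard human reads in software, for example with NoHuman on its defaults, and record the share of bases removed.
5. Classify the remaining reads without looking at the MALDI-TOF result. This workflow identifies both bacteria and fungi.
6. Compare the paired names. List bottles with too little sequence separately, since a missing reference is not an error by the instrument.

Review the first several bottles before enrolling the rest. Depletion deserves a trial only when human bases predominate and the data are insufficient. In that event, barcode pure depleted and direct extracts of the same bottles, run equal amounts together on a spare flow cell, and switch only if the pores survive and microbial output rises. When the bottles are mainly microbial, build the whole reference set from direct extracts and give any thinly covered samples more sequencing time.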